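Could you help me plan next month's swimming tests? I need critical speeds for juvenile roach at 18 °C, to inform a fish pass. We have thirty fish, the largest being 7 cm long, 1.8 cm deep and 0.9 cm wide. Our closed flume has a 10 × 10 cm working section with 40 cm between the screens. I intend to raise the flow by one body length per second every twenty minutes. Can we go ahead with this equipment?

Yes, your flume suits these fish. Critical speed can be underestimated by a fifth or more when a fish fills close to a tenth of the section, and the usual correction recovers little of that. Your largest roach has a cross-section of π × 1.8 × 0.9 / 4, or about 1.3 cm², in a section of 100 cm². At 1.3%, it is already below the 2% preferred for design work. It also has nearly six body lengths between the screens, above the minimum of four. Run the ordinary protocol.

1. Calibrate water velocity against pump setting over the full range, checking that flow is reasonably even across the section.
2. Fast the fish for a consistent period, typically a day. Keep the water at 18 °C and well aerated.
3. Introduce one fish at a time and let it settle in a gentle current, allowing every fish the same acclimation period.
4. Raise the flow by one body length per second every twenty minutes, as you proposed.
5. Stop at a fatigue criterion fixed beforehand, such as failure to leave the rear screen for twenty seconds. Record the time spent at the final speed, measure the fish and move it to a recovery tank.
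6. Calculate critical speed as U + (t/Δt) × ΔU. Here U is the last speed completed, t is the time swum in the unfinished step, Δt is the step duration and ΔU is the increment.
7. Report the mean and spread, together with fish sizes, temperature, section dimensions and the step schedule.

The standard solid-blocking correction comes to less than half a percent for your largest fish, so applying it will barely change the answer. Just state whether you did. There is no reason to build a larger section for this work.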